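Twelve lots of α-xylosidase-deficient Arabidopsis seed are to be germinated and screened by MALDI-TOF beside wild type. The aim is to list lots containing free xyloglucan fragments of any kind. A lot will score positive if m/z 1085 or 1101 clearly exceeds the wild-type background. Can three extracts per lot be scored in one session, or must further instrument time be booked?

The score rests on peak position, which can make distinct species look alike. Protein chemists know this from sizing columns, where an assembly of six subunits can masquerade as four. In these seeds, 1101 may be the heptasaccharide with potassium or its oxidized form with sodium. Assuming potassium would exaggerate the unmodified sugar, and telling them apart would take negative-mode LC-MS/MS.

Such an overlap misleads only when the alternatives imply different answers. Here both are free xyloglucan fragments, so any mixture of them earns the same score. Book the single session, run the triplicates, and list the positive lots as containing free xyloglucan fragments.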